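Reading quickly, I'd have taken healthy bacterial growth in a buffer-only tube as proof that the buffer was irrelevant. But in slightly acidic broth, strong phosphate that does no harm alone can sharply deepen inhibition by organic acids, possibly through ionic strength. That control never tests the combination.

Yeast have a related problem. Citrate-phosphate added to keep their medium neutral produces a long lag before growth, and nobody knows why. Both times, something supplied in bulk to keep conditions steady helps to determine the measurement.

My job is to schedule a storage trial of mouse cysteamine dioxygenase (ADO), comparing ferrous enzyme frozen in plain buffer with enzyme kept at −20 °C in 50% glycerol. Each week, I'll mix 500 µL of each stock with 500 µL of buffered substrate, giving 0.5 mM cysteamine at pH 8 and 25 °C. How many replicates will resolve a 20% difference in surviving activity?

My bulk ingredient is the preservative, and like those buffers it is still there during the measurement. One arm will be assayed in 25% glycerol and the other in none. The microbes would suggest inhibition, but they share only a pattern with my case, and this much glycerol roughly doubles mouse ADO's rate at low cysteamine. A half-dead glycerol stock could look as good as an intact frozen one. Replication would only make that error more precise.

Glycerol is a specific activator here, giving about sevenfold higher kcat/KM at 55%, probably by favouring substrate bound to iron at two points. I therefore need to equalise it. I'll include 313 µL of 80% glycerol in the frozen arm's 500 µL of substrate mix, bringing both assays to 25%. I'll aerate gently and leave out carrier albumin, which inhibits. Then I'll run day-zero triplicates of both arms at matched glycerol, and use their scatter to set the number of replicates.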